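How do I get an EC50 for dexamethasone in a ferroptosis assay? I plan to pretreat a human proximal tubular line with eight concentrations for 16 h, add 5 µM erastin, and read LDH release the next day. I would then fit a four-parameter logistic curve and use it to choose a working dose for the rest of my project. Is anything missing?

Your EC50 needs an erastin exposure time attached, because even the direction of the response can depend on it. There is a human proximal tubular line in which dexamethasone pretreatment raises death above vehicle after 16 h of erastin and lowers it below vehicle after 24 h. Both count as "the next day", so you could choose a dose for sensitization and later use it when it protects.

Seed two plates together, each with the full dilution series, including 1 µM, and solvent-matched vehicle. Read one at 16 h and one at 24 h, shifting these if needed to catch the onset of killing and extensive death in your vehicle wells. Include wells without erastin, and check rescue with 1 µM ferrostatin-1 and, separately, 50 µM deferoxamine.

Calculate 100 × released LDH / total LDH after lysis, then subtract the value for vehicle plus erastin at the same hour. Repeat over three independent platings. Pooling the times could cancel opposite effects, so fit each separately wherever the response is sigmoidal, and choose your dose from the curve for the exposure your project will use.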